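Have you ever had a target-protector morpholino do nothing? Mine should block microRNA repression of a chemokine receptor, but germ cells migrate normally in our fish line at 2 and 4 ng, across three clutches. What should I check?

Target protectors do fail, but normal migration doesn't yet tell you that yours has. First check whether the receptor actually goes up. Inject a GFP reporter carrying its 3′ UTR, with a red control mRNA, with and without protector, and include a seed-mutant reporter to show full derepression.

If only the mutant brightens, the protector is the problem. Sequence the site in your own fish, since UTR polymorphisms are common. Heat the stock at 65°C for ten minutes, check its concentration, and try 6 and 8 ng at the one-cell stage alongside a control morpholino, watching for toxicity. If neither brightens, look for a second site that maintains repression, and confirm that the microRNA is present at that stage.

If both brighten, the protector works and the embryo is probably tolerating the increase, as chemokine signalling is well buffered. Count ectopic germ cells per embryo blind at 24 hours, using about 30 embryos per group, and try sensitizing with a mild change in ligand dose. Also check what your line carries. If the receptor is tagged, it may be less active, and a transgene may lack the native UTR, so repeat in wild-type fish using vasa staining.

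If the result stays ambiguous, delete the site with CRISPR, which avoids both dosing and morpholino toxicity.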